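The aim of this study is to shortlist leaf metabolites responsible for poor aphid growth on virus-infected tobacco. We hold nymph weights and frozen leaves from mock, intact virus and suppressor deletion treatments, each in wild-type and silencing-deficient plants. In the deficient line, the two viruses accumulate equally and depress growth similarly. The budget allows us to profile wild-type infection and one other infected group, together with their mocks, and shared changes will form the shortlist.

We will choose the second group by mechanism, since the silencing defect could change why aphids stay small and make shared metabolites misleading. On fresh plants, we will record phloem ingestion electrically and measure growth after transfer to healthy wild-type tobacco, always against identically handled mocks of the same genotype. Lower ingestion with recovery will count as deterrence, and maintained ingestion without recovery as inferred toxicity. Mixed outcomes will stay unassigned. We will profile whichever group matches intact virus in wild-type plants, even if it carries the deletion strain. Similar weights alone will not qualify any group.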